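E. coli K-12 retains genes for a surface sugar it no longer makes. When it is used to attach foreign sugars to vaccine proteins, those leftovers can leave most of the protein bare, possibly by competing for ingredients.

Fission yeast has genes that favour their own inheritance by poisoning spores lacking them. A supposedly standard stock can acquire an antidote during routine crosses, making such a gene seem inactive. Both organisms bring an unexamined history that skews the measurement.

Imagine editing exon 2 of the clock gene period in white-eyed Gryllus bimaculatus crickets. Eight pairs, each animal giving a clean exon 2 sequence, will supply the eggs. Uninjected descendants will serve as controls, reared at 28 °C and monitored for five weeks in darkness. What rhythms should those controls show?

Answering "about 24 hours" assumes that this established stock is normal for a function it was never picked for. Where the microbes hold extra machinery, the cricket may have lost some. If carriers of a clock defect mate, some controls could stay arrhythmic or develop weak cycles of around 33 hours, understating the edit's effect.

The strain can indeed carry such a defect, at unknown frequency: a large period deletion spanning exon 2. Carriers sequence as wild type, while homozygotes resemble failed reactions. Investigate any repeated blank whose control gene amplifies. Before pairing, compare each founder's exon 2 with a single-copy autosomal gene by quantitative PCR, accepting ratios near 1 and rejecting those near 0.5. Recheck offspring copy number and rhythms before merging families.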